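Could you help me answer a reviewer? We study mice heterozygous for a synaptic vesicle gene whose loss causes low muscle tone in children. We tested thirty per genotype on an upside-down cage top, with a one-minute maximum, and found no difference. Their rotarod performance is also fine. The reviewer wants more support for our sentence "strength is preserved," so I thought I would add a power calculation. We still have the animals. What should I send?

Send new observations, because a power calculation speaks only to hang time. An impaired mouse can achieve a normal time by barely moving, using its hind feet as hooks and winding its tail around the bars. A substantial deficit remains possible, even with good rotarod scores.

First, repeat the cage top on video and score movement time, hooking and tail wrapping. The evidence for this behavior is qualitative and from one line, so see what yours does.

Then suspend a 3 mm metal rod, around 90 cm long, between posts about 60 cm over padding. Let each mouse take hold for three trials, capped at 60 seconds. Note when it falls, whether it swings its hind paws up and whether it travels. Score reaching a post as success. Most controls should manage with practice, whereas impaired mice tend to dangle by their forelimbs.

Keep the trials separate, since only controls may improve. Use Welch's test, or censoring if successes are frequent. Acknowledge that the rod also taxes coordination and trunk control. Until then, replace your sentence with "hang time did not differ, and strength remains unresolved."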